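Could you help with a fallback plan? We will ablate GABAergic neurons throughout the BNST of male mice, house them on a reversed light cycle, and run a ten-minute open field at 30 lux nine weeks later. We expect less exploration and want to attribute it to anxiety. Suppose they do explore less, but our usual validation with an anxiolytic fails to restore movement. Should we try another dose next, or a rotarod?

Before either, consider that you are permanently removing inhibitory cells and then reading an emotion from a lack of movement. Circuits that lose their restraint can become prone to runaway firing, and an animal that is seizing, or recovering afterwards, may simply look still.

The BNST inhibits excitatory neurons in the posterior basolateral amygdala, and their release is probably why this ablation can make mice epileptic within one to two months. By week nine, expect most or all of yours to be affected. New surroundings appear to provoke attacks, so your arena could inflate apparent anxiety. A normal rotarod wouldn't exclude that, and neither would a drug rescue, since some anxiolytics also suppress seizures.

Your next experiment should ask whether the immobility is ictal or postictal. First have someone blind to group review the videos, including transfers, for facial movements, head nodding, forelimb clonus and falling. Because video misses subtle events, then implant both groups with frontal and parietal screws and a cerebellar reference. Record synchronized video and EEG at 1 kHz through several home-cage days, the transfer and the test itself. Check each still bout for spikes, or large discharges followed by flattening, and analyze exploration with and without seizures and their recovery periods.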